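Yeast cannot use D-serine in place of its mirror image, the nutrient L-serine, which makes it an attractive control in survival experiments. Yet high doses also prolong survival, for unknown reasons, so comparison with it understates the nutrient's benefit.

Likewise, light used to manipulate mouse neurons during a maze test can abolish novelty preference in controls whose neurons cannot respond to it, possibly by distracting them. No deficit is then measurable. Each control imitates the effect being sought.

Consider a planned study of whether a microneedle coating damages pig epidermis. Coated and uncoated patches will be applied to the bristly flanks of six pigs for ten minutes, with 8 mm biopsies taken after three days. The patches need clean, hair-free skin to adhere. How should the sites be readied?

Any hair removal and cleaning will act on the very layer being scored, in both groups, and shared damage can conceal added damage. Like the light in the maze, harsh preparation could spoil the baseline, making the coating seem milder than it is.

In horses, shaving with antiseptic scrubbing can leave microscopic ulcers and inflammation days later in outwardly normal skin. Pigs may differ, so run a pilot without relying on a rest period. Biopsy untouched skin, gently clipped and rinsed skin, and shaved, scrubbed skin after three days. Choose a preparation whose epidermis matches the untouched sample, apply it identically everywhere, and retain preparation-only sites in the main study. Should those ulcerate, equal scores cannot clear the coating.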